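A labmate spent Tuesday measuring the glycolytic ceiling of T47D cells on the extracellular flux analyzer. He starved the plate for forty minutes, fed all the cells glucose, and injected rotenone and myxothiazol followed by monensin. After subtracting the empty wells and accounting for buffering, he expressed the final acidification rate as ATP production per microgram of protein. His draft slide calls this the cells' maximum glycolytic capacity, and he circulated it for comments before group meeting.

His figure may be overstated. With these drugs, even sugar-free cells can show apparent capacity despite the usual corrections, perhaps a sixth of the glucose value. Evidence for that size is thin, so he should measure it.

He should repeat the plate with glutamine-only and pyruvate-only wells, matching starvation, injections and timing. The slide should show the glucose result G, each sugar-free result B, and B/G. He should add G − B per experiment as a sensitivity estimate, since subtraction is unvalidated, and keep only conclusions that both values support.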